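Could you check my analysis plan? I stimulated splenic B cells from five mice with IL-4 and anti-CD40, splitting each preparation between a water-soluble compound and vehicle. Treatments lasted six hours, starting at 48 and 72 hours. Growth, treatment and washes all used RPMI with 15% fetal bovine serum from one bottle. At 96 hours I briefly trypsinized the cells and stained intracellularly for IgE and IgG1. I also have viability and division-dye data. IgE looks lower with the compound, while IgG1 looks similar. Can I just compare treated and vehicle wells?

Yes, a paired comparison is right. This schedule causes trouble when the treatment windows are serum-free, because serum supplies glucocorticoids that support IgE switching, and withdrawing them lowers IgE while largely sparing IgG1. Your cells had the same 15% serum at every stage, so that supply was never interrupted. You have no reason to add steroid.

Gate on live single B cells, applying the same isotype gates to both conditions. Average any replicate wells, then subtract the vehicle IgE percentage from the treated percentage for each mouse. Report the mean difference with its 95% confidence interval, which for five mice is the mean ± 2.78 × SD/√5, using the standard deviation of the differences. Plot the pairs, and use a paired t test if no difference is wildly out of line. Do the same for IgG1.

Next, compare viability and examine switching within each division peak, since slower proliferation can itself reduce IgE. If survival is similar and the decrease persists at matched divisions, report that the compound reduces IgE switching under these conditions.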